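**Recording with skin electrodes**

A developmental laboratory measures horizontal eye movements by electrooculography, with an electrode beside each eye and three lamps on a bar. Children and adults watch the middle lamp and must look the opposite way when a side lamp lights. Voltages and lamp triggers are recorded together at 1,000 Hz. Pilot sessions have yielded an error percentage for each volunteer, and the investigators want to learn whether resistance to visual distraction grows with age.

Whatever records the eyes, an error percentage combines reflexive capture, forgotten instructions and the timing of responses. Separating them requires saccades launched soon after the side lamp lights.

Make the middle lamp's offset the command to move, with a deadline near 450 ms. Flash the side lamp after an unpredictable 0–350 ms, and accept movements that precede it. Disable any software filter that rejects anticipations, and collect several thousand trials per person across visits.

Subtract side-lamp onset from the start of each saccadic deflection, and plot each person's accuracy against this interval in sliding 20–40 ms bins. Expect chance performance, a dip near 100 ms, and then recovery. Compare ages chiefly on when the rising curve reaches 75% correct. Measure capture by the dip below 50%, and lapses by the errors remaining after each group levels off. Lengthen the deadline if the children's curves are still climbing.

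This pattern has not been uniform across laboratories. Check in pilot recordings that the baseline, dip and plateau all appear.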